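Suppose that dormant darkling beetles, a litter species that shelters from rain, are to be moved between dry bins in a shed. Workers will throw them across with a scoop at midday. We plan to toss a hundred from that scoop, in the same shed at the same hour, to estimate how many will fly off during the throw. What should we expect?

This resembles a test that misleads by omitting an animal's reason to act. Dormant darkling beetles can ignore tossing yet fly from a wet tile surrounded by water, probably to escape the damp. A toss can therefore make good fliers seem flightless.

That error requires an inference from the toss to some other circumstance. Here the throw is itself the event of interest. Any beetle that could fly but does not bother is correctly counted as one that lands in the bin.

Expect few takeoffs, quite possibly none. Toss the hundred as planned, and report the fraction that fly as the estimated loss during the throw.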